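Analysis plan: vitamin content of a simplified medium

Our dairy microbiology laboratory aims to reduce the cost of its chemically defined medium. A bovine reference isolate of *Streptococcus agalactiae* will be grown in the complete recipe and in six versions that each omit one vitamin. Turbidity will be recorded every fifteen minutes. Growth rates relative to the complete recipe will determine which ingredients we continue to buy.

Inocula will have no overnight exposure to defined medium. As few as one to three such cultures can enrich cells mutated in *fabT*, the gene for the repressor of fatty acid synthesis, and a recipe chosen with those cells might not suit the original isolate.

Three colonies will instead be grown independently overnight in Todd Hewitt, then subcultured in it to OD600 0.4. After reference pellets are taken, cells will be washed twice in base lacking sugar and the six vitamins, and inoculated at 0.05.

Rates will come from the linear region of ln(OD), excluding up to two initial doublings. Lag will be tabulated separately. Because stored vitamins can sustain brief growth, omissions will be considered provisional.

Population samples from every inoculum and endpoint will undergo *fabT* sequencing. Mutant fraction will be calculated as mutant peak height divided by combined mutant and wild-type heights, with a detection limit near 15–20%. Mixed cultures will be repeated from stock.

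Evidence for this selection covers only one strain background and formulation. We will therefore also sequence triplicates after passages one and three in both media.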